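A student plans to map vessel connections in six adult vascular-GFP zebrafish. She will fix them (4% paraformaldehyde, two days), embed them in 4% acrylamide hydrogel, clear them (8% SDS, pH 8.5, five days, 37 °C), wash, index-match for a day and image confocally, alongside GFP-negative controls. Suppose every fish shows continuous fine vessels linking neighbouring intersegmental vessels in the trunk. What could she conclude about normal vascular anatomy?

Let's ask whether the processing could create what she sees. Hydrogel embedding and five days in SDS can swell tissue, and index matching can shrink it again, so fine vessels may stretch, kink or break. But two days of fixation crosslinks their proteins, and the gel supports them as lipid is removed. More importantly, breakage and GFP loss produce gaps. To explain her result, damage would have to build continuous fluorescent links between neighbouring vessels in all six fish, which is very unlikely. Distortion matters for diameters, lengths and apparently missing branches, but much less for connections that are present.

Could we be joining separate structures optically? Confocal resolution is poorer in depth, so two vessels crossing within a few micrometres can merge in a projection. That could explain an occasional junction, but hardly a recurring pattern that she can follow through individual slices. Autofluorescent fibres are also an unlikely explanation if the GFP-negative fish lack these structures at the same settings.

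We should also keep in mind what the label marks. GFP reports the cells expressing it, and some vascular drivers, such as fli1, label lymphatic as well as blood endothelium. That affects what we call the links, without undermining their existence.

So, with clean controls and continuity seen in the three-dimensional stacks, she can reasonably conclude that fine vessels linking neighbouring intersegmental vessels are a normal, reproducible feature of the adult trunk in this line. She can describe their positions and branching pattern, while treating dimensions as those of cleared tissue. Whether they carry blood, and in which direction, is a further question for perfusion or live imaging, but the anatomical finding stands.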